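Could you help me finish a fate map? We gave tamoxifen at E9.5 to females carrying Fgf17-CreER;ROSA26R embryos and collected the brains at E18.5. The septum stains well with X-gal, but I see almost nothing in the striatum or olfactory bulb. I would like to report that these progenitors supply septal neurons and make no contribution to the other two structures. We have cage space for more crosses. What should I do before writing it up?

You can report the septal contribution now. The pale regions could lack descendants, but they could also hold neurons whose progenitors never recombined, or neurons that fail to express the reporter.

1. Put your first effort into recombination. With suitable drivers, ROSA26R marks most adult forebrain neurons, including those of the striatum and bulb. Verify that CreER is present before those neurons are produced, and remove any neomycin cassette left in the driver. Compare pulses at E8.5, E9.5 and E10.5. Each marks cells roughly 12 to 48 hours later, so yours may have missed the relevant window.

2. Breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ. The Tau allele reports neurons but not progenitors, so you need both. ROSA26R appears to overlook some neurons of the Fgf17-CreER and Fgf8-CreER lineages even before birth, for unknown reasons. The evidence is qualitative and experience varies between labs, so find out whether it happens in your animals.

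3. Compare the crosses at E18.5, using identical tamoxifen treatment and equivalent sections. Striatal or bulb label found only with Tau points to a ROSA26R false negative. Raise some Tau animals to about six weeks to identify mature subtypes.

4. Co-stain for subtype markers. Divide double-positive cells by reporter-positive cells for the lineage's composition, and by marker-positive cells for the labeled share of each subtype. A few scattered cells could include most of a rare population. The best-labeled subtype sets a rough floor on recombination efficiency.

5. Investigate surprising label with no-tamoxifen controls and in situ hybridization for Cre.

If both regions stay empty, write that you detected no contribution, and specify the driver, pulse days and reporters.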